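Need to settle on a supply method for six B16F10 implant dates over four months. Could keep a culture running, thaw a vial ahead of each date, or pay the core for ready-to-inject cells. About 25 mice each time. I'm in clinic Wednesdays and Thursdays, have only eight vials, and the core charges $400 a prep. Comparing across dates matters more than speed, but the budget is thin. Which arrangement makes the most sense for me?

I'd thaw a vial for each date, after making a working bank. That gives every cohort the same culture history, avoids four months of drift and saves most of the core's $2,400.

1. Expand one vial into about 15 vials of 1 to 2 million cells. Check mycoplasma and a test thaw, allowing two to three weeks.
2. Thaw on a Friday, split Monday, split again Friday and implant Monday. Seed lightly before the clinic gap and weekend so they stay below 80% confluence, rehearsing densities with your test thaw. Crowded cells can make poorer tumors despite high viability, so if your pellet turns from gray or white to black, restart from a spare vial.
3. Prepare double what you need. At 100,000 cells per mouse, that is 5 million, which two T175s comfortably cover.

Use one serum lot and include controls on every date. The core is worthwhile only if you can't keep that schedule and they use your bank.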